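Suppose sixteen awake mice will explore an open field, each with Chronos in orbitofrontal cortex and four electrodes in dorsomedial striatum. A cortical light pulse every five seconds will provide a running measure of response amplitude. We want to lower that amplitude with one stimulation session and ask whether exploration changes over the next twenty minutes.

Apply 60 Hz in two five-minute blocks, 14 minutes apart. This strongly lowers the response, whereas single slice-derived 5 Hz or theta-burst sessions do little here, for undetermined reasons.

Amplitude depends on opsin activation, cortical firing and transmission, so a fall needn't be synaptic. Each mouse's change also combines induction with drift. Time-matched mice receiving only test pulses estimate that drift, giving:

Induction effect = mean stimulated change − mean control change.

Labs' results differ, and related protocols work elsewhere in awake mice, so measure this difference yourself. Analyze exploration once it stays clearly negative.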